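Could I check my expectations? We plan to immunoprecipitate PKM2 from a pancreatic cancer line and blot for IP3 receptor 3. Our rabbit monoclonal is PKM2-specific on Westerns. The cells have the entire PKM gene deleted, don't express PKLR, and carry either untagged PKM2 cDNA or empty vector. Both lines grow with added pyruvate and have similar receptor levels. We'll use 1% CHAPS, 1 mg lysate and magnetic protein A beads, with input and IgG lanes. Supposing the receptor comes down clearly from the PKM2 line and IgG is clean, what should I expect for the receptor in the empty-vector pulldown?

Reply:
For the receptor to appear in that lane, something other than PKM2 would have to bring it down. The first candidate is another pyruvate kinase, since specificity on a Western does not guarantee specificity towards folded proteins. PKM1 would be a concern after deletion of only the M2 exon, but your deletion removes the entire gene, and PKLR is not expressed. No related isoform remains for the antibody to capture.

Next comes nonspecific recovery. IP3 receptor 3 is a large membrane tetramer, and CHAPS can leave it in assemblies that stick to beads or immunoglobulin. Your clean IgG lane argues against this under the same detergent and lysate conditions, and magnetic collection avoids pelleting insoluble material. Losing PKM could alter the cells considerably, but both lines grow with pyruvate and contain similar amounts of receptor, so there is little reason to expect a new background or a misleading loss of signal.

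The possibility IgG cannot exclude is that this particular monoclonal recognises the native receptor, or an unrelated protein bound to it. With PKM2 absent, more antibody would also be free to bind a weak secondary target. That requires a coincidental cross-reaction, however, and nothing you describe points to one. Association with an abundant cytosolic enzyme is a simpler explanation for a receptor whose bulk faces the cytosol. Your empty-vector pulldown already tests the alternative, and using untagged PKM2 removes any question of binding through a tag.

I would expect the receptor to be absent from the empty-vector pulldown, or as faint as in the IgG lane, while remaining clearly visible in the input. I am quite confident of that, though a trace on a long exposure would not surprise me. Such a result would show that recovery depends on PKM2, supporting an association in the lysate, whether direct or through a partner. Run the experiment as you have planned it.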